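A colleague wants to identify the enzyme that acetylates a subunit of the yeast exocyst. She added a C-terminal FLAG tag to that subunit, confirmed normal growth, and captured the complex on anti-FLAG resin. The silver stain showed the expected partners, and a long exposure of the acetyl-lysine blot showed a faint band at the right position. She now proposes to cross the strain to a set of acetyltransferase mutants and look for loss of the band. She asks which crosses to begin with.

Build the screen around a tagged exocyst partner, leaving the subunit of interest untagged, before making any crosses. A terminal tag, even a short one, can suppress acetylation while growth and assembly look normal. Her faint band could be a remnant of the native signal. If the tag already blocks the main enzyme's contribution, removing that enzyme would change little, and she would dismiss the right candidate.

She should choose a bait that recovers her subunit well and migrates clear of it, wash gently enough to preserve the complex, and split the eluate for silver staining and blotting. After confirming the native band by mass spectrometry, she should probe it with two independent acetyl-lysine antibodies. Each mutant can then be scored against wild type as acetyl signal divided by target recovered.

Her tag may prove harmless, since the evidence for suppression comes from just one protein, the septin Shs1. She can find out by comparing normalized signals from the tagged and untagged subunit, remembering that the partner's tag could also matter.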